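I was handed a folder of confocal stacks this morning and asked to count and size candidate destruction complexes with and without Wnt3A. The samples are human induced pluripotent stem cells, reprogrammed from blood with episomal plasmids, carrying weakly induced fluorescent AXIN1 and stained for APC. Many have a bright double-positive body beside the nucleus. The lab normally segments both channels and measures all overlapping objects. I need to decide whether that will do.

That body would worry me in HEK293 cells, where adenoviral E1B-55k can aggregate even endogenous AXIN1, APC, DVL2 and tankyrase. Labs' experiences differ, so there I would check by co-staining, score those bodies separately, and confirm by knockdown and in another line.

These stem cells have no E1B-55k, however, and position alone is no reason to reject an object. I will use our usual segmentation, keep the perinuclear bodies, and compare counts and sizes per cell with matched induction and thresholds, noting in the legend that AXIN1 was induced.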